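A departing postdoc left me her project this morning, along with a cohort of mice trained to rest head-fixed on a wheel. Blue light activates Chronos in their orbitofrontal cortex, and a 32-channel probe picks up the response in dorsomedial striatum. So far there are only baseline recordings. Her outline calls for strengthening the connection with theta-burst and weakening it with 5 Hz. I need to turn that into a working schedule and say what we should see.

A quick forecast of potentiation from theta-burst and depression from 5 Hz would probably be wrong by nearly the whole predicted effect. Those expectations come from slices. They carry over to some awake circuits, but in this one I should expect little from either protocol, and guessing the opposite sign is no safer. Minutes of 60 Hz should give strong depression. That rests on limited, short-term evidence, and findings elsewhere are mixed, so my schedule starts with a screen.

First I will set the power for reliable responses, roughly 8–30 mW. Test pulses will last 15 ms and arrive at 0.2 Hz for 30 minutes on each side of induction.

One group gets theta-burst: four pulses at 50 Hz per burst, ten bursts at about 10 Hz, repeated ten times. Another gets 5 Hz for 15 minutes, and a third gets 60 Hz for five minutes, all within Chronos's range. A time-matched fourth gets only test pulses, since responses drift.

I will measure peak-to-peak amplitude over the 100 ms following each pulse, keeping electrodes whose baseline responses significantly exceed the preceding 100 ms. For each one-minute bin, I calculate 100 × amplitude / mean baseline amplitude. Plasticity is the stimulated group's change minus the controls' change. I will average electrodes within each mouse before computing confidence intervals, because correlated channels can make trivial differences significant.

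A flat result is interpretable only if the response can move. The 60 Hz group checks for depression, and cocaine at 20 mg/kg intraperitoneally checks for acute enhancement. I will also confirm evoked spiking and log running, since 60 Hz speeds mice up during delivery and slows them afterward.

Finally, I cannot credit frequency alone when comparing 18,000 pulses with 400, and field potentials will not distinguish synaptic change from altered cortical excitability.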